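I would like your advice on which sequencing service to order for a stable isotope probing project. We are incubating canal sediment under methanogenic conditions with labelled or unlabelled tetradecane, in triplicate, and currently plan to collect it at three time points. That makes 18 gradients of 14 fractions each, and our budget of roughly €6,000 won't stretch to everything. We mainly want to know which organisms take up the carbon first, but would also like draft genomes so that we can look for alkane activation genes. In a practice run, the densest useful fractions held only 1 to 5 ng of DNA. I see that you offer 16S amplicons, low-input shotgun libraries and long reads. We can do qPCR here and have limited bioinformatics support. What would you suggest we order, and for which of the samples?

I'd order 16S amplicons on selected fractions, plus three or four shotgun libraries, and skip long reads. Amplicons will show who takes up the carbon first, while 1 to 5 ng is too little for routine long-read work.

If you can, set your three time points by methane yield in each treatment, so that the samples you pay to compare are at the same stage. Fully 13C-labelled hexadecane can be degraded weeks later than unlabelled, and tetradecane might be too.

Start by measuring density and running 16S qPCR on all the fractions yourselves. Comparing labelled and unlabelled profiles should reveal the earliest time point with a shift. Send that time point and the following one, keeping all three replicates and their controls, with about six fractions or pools per gradient spanning light to heavy at matched densities. That makes 72 samples, plus a few extraction and gradient blanks, which matter at such low DNA levels. Choose primers that cover archaea as well as bacteria. Keep the remaining time point frozen, and if it is the earliest, consider adding its heavy fractions, because total qPCR can miss a rare labelled organism.

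Once you have the amplicon results, order one or two low-input shotgun libraries from labelled heavy fractions where your candidates are most abundant, pooling replicates if necessary. A few nanograms is usually enough, and I'd avoid whole-genome amplification because it distorts coverage. Add two libraries from unfractionated DNA from the later harvests to help binning. About 10 to 20 Gb each is a reasonable start, since 10 Gb gives roughly 30-fold coverage of a 3 Mb genome making up 1% of the DNA.

As a planning split, allow €2,500 for amplicons, €2,000 for shotgun sequencing and €1,500 for analysis, subject to a quote. With limited bioinformatics support, paying for assembly, binning and annotation is worthwhile. Ask for a specific search for assA/masD, including unbinned contigs, because these genes are often annotated as pyruvate formate-lyase. If money runs short, drop the second amplicon time point before any replicates or controls.

Set aside half of each heavy fraction before running PCRs, so that there is enough left for the shotgun libraries.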